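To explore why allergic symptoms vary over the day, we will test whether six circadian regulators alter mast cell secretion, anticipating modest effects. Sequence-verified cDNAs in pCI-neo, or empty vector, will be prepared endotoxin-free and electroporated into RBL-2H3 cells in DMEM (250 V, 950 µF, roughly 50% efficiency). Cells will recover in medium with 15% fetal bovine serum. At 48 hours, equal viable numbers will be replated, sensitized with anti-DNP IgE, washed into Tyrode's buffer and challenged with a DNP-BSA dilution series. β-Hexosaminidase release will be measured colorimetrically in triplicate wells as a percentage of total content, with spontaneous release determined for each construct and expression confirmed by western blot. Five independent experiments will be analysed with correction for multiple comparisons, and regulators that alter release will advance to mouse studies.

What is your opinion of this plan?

Picture the cells in one well at the moment we add antigen. They have been electroporated, which can disturb secretion, but they have had 48 hours to recover and the empty-vector cells received the same pulse. Endotoxin-free DNA limits unintended stimulation. Equal viable numbers, release expressed against total content, and spontaneous release for each construct deal with differences in survival, granule stores and leakiness. The antigen series also keeps us from looking only at a saturated response.

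Could the serum reset the cells' clocks? It might, but 15% is an ordinary concentration for this line and every group receives it. We are asking whether overexpression changes secretion, which doesn't require us to follow a rhythm.

The harder issue is which cells supply the signal. Only about half carry the plasmid, yet all of them can bind IgE and release β-hexosaminidase into the same supernatant. As a rough illustration, suppose a regulator lowers release from 40% to 32% in expressing cells. The well would read about 36%, a difference that could easily be lost in variation between electroporations. We expect modest effects to begin with, and we are halving them before correcting for six comparisons. The western blot won't warn us, because a strong band can come from a fraction of the cells. Five experiments improve precision but leave the dilution intact. A clear positive would still be informative, but a real regulator could look inactive and never reach the mouse studies.

I would make one change before running this, which is to co-transfect a fluorescent marker and sort the positive cells before replating, treating the empty-vector group identically and allowing recovery during sensitization. The release assay would then mainly report cells that received the construct, and the rest of the design can stand. I am confident that the mixed population would shrink the measured effects, and although I can't say how many would be missed, false negatives are a substantial risk as the plan stands.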